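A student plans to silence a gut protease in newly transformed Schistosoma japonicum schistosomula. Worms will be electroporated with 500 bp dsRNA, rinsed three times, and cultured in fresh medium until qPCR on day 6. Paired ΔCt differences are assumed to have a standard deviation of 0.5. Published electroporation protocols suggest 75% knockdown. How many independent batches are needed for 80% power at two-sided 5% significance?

Model answer. The calculation borrows an effect size from protocols that may end their exposure at a different time. If the original workers left the reagent in place, their figure includes everything absorbed afterwards, and overstates what a brief treatment achieves.

The student's rinses would remove any such contribution. The number of batches is roughly 8(s/d)² + 2, where s is the standard deviation and d = −log2(1 − k) for fractional knockdown k. Three or four suffice for 75%, but 15% needs nearly forty, so a small experiment could miss the silencing altogether.

That shortfall can occur in newly transformed S. mansoni. There, continued soaking exceeds 75% knockdown, probably through ingestion, whereas pulsing and washing gives 0–15% for gut transcripts and about 50% for tegument ones. Reports are mixed, and for S. japonicum this is only a suspicion.

The student should check whether the published protocols included a wash, then pilot six days of soaking at 30 µg/ml, pulsing then soaking, pulsing then washing, and pulsing before adding dsRNA, each with an irrelevant-dsRNA control. The batch number should come from the best method's measured effect and variation.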